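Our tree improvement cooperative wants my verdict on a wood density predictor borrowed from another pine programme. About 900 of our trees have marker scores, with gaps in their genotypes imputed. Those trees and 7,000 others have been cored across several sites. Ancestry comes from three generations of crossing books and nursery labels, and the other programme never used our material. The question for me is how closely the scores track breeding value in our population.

What I need is the additive genetic correlation between score and density, from a two-trait REML fit using the pedigree. Could I save parameters by giving the score no residual? Soil and weather cannot change it, after all. But stray pollen, swapped labels and imputation mistakes all make scores disagree with the crossing books. That variation needs somewhere to go, or it swells the score's genetic variance and should dilute the correlation.

So the score gets a mean, a tree effect and an estimated residual. I'll run that alone first, and revisit identities and genotypes if heritability is plainly under one. With this many trees, its standard error may be around 0.1.

In the joint model, density also gets site and block effects. I'll leave both covariance matrices unstructured and start the score's residual at a tenth of its variance. The residual covariance matters because an unrecorded father affects a tree's score and its wood together, and ignoring that could flatter the predictor.

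I have only theory for the net bias, so a zero-residual run will be my sensitivity check. My verdict will give the free model's correlation, the score's heritability and their standard errors.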